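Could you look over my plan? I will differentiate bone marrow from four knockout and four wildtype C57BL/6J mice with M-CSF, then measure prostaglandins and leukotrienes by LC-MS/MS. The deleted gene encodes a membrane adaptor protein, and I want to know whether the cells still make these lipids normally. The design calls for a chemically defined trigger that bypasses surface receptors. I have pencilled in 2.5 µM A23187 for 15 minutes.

Your trigger suits the job. I would question it if you wanted the broadest survey of cyclooxygenase and lipoxygenase products. In these macrophages, that short ionophore pulse gives substantially less product overall than 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium, although labs disagree on the ranking and anyone planning a survey should test it locally.

You, however, need a defined compound that bypasses surface receptors. A23187 carries calcium across membranes directly. A bacterial supernatant is an undefined mixture containing receptor ligands, so no amount of extra product would make it suitable.

Plate equal cell numbers from each mouse and handle both genotypes together. Stimulate in PBS with 1 mM calcium chloride, alongside solvent controls and a cell-free blank. At 15 minutes, transfer each supernatant into two volumes of ice-cold methanol containing deuterated standards, and measure the viability of the cells. Extract on C18 and compare the genotypes with the mouse as the replicate, describing the result as calcium-triggered synthesis. Go ahead with A23187 at the dose and time you chose.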